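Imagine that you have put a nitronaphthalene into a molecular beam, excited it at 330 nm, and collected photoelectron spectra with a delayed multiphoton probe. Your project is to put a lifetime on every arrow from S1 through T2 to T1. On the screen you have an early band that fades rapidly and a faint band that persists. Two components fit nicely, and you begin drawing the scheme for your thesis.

You have three states and two components. You could say that T2 drains faster than it fills, but first ask whether you would see it if it stayed.

The probe usually removes the excited electron without rearranging the others. A deep hole in the neutral thus becomes a deep hole in the ion, and that ion costs extra energy. So write down each state's configuration, remove the excited electron, and identify the resulting cation. Be especially wary of a triplet whose configuration appears in none of the low singlets.

Now calculate the gap to that cation at the excited state's geometry. Does your total probe energy comfortably exceed it? If so, consider rapid decay or overlap. If not, your fit may have skipped the slowest early step, however good your time resolution.

This argument is an inference, so test it. Ionize with extreme ultraviolet, or measure transient absorption in an alkane after 330 nm excitation, looking for T2 falling as T1 rises. Accumulation contradicts rapid draining, although the solvent can change the lifetime.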